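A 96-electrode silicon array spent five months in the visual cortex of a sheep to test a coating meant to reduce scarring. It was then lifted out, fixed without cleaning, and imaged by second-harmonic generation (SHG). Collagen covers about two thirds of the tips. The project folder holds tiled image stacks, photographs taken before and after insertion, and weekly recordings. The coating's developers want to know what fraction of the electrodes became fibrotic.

Start with how collagen reaches a tip. Scar can grow there during implantation. But the shanks also pass through pia, which is already collagenous and can tear away at removal and settle over the tips. SHG detects both, so:

Observed collagen = new collagen + native collagen carried out.

Counting bright tips assumes that the second term is zero, although it could account for most of the coverage.

Separating the terms requires a feature that predates the implant. Pial vessels provide one: their paths were photographed at surgery, and their walls show in SHG. Masking them would discard this evidence and leave the collagenous membrane between them in the count.

First, use side views to locate tissue at the base, shanks, and tips. Trace vessels in the view facing the tips. Use the placement photograph to put the electrode grid on the pre-insertion photograph. Because the camera looked from above and the microscope from below, mirror the traces before overlaying them. Matching paths indicate original pia. Confirm that shifted and rotated overlays fit worse.

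Two histories could put that pia over the tips. Either they never pierced it, or it moved there afterwards. Large spikes require nearby neurons, so finding them on electrodes in the matched region supports penetration followed by displacement at removal. Include late sessions, since meningeal growth can slowly lift an array. Poor recordings decide nothing.

Next, seek new growth separately, with a nuclear stain if fixation was prompt. Cell-rich collagen running from the base along the shanks without clear vessels suggests fibrosis.

Finally, label each covered electrode pial, probably fibrotic, or unresolved. Exclude pia from the fibrosis count, and calculate the fraction with and without unresolved electrodes. If no vessels are visible, report origin and position in vivo as undetermined. Vessel matching has had little validation, so keep the overlay checks, and remember that scar can coexist with pia.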